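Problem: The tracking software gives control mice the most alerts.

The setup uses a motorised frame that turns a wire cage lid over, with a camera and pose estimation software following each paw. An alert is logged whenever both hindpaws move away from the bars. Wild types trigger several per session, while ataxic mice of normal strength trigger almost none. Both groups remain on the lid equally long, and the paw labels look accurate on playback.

The counts may be right, but treating them as faults can invert the result. Agile mice sometimes hang from their forepaws, while uncoordinated mice cling and briefly stand still.

Relabel alerts in which the forepaws keep their hold as hindlimb releases, tentatively scoring more as better. Store events ending directly in a fall separately. Add an immobility detector with a minimum near 1 s, since 3 s would overlook many pauses. This interpretation is not firmly established, so verify within each genotype that releases accompany cleaner beam crossings.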